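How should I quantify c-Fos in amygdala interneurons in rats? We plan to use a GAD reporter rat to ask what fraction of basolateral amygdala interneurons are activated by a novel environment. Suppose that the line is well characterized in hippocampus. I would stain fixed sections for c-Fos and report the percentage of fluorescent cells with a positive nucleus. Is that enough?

First find out what the reporter labels in the amygdala, because selectivity in hippocampus doesn't establish it there. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, many green cells are principal neurons, and about one in three stains for CaMKII. Whether your rat line does anything similar is an open question. If it does, c-Fos in excitatory cells would be reported as interneuron activation.

The place to start is a co-stain for CaMKII and either GABA or GAD67 on amygdala sections from about three rats. Check that nearby principal neurons are clearly stained, score about 100 fluorescent cells per rat, and calculate the fraction that have CaMKII but lack the GABAergic marker. Don't substitute a panel of interneuron subtype markers, since any principal neurons would just look like a subtype you had missed.

If nearly all fluorescent cells prove GABAergic and lack CaMKII, use your original analysis. Otherwise, add the GABAergic marker to the c-Fos stain, report principal and unidentified cells separately, and calculate activation among confirmed interneurons.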